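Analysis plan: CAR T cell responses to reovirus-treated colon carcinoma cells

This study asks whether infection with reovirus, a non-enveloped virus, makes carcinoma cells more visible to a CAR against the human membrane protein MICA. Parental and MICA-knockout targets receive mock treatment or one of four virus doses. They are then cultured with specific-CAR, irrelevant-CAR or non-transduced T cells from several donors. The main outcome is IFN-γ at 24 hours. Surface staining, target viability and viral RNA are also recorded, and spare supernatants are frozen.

The primary analysis will compare coculture IFN-γ across infection doses and read a MICA-dependent, CAR-specific increase as greater recognition of the target cells. That reading would be unsafe for an antigen exposed on virions, which could trigger the CAR without any target cell. MICA is a host membrane protein and reovirus particles have no membrane, so virion-only wells and genome-matched comparisons are not required.

1. We will model log IFN-γ using dose, target genotype, T cell type and their interactions, with donor as a random effect. Technical replicates will be averaged first. The main contrast is the change from mock with the specific CAR on parental targets, relative to the same change on knockout targets.

2. We will quantify MICA on live, unpermeabilised targets on the day of coculture, because only surface protein is available to the receptor. These values will be plotted beside the cytokine results.

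3. We will calculate percentage target loss as 100 × (1 − live targets with specific-CAR cells / live targets with non-transduced cells). Both counts will come from the same virus dose, so that death caused by infection alone is not credited to the CAR.

4. We will report viral RNA separately from killing, since cytokines can restrict a virus without destroying its host cell. If RNA falls, cell-free supernatants will be tested on other infected cultures, with and without cytokine-neutralising antibodies.

5. If IFN-γ declines at high doses despite preserved MICA and viability, we will investigate suppression using targets expressing an unrelated antigen and its matching CAR.

Results will be presented as fold changes with 95% confidence intervals, with each donor shown. An increase that requires both the specific CAR and MICA on the targets will be reported as improved recognition of carcinoma cells after reovirus treatment.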